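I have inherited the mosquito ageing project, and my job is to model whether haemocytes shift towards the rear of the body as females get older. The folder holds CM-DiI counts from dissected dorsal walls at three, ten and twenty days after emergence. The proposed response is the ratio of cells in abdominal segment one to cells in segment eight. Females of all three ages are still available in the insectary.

Before fitting anything, I need to trust both halves of that ratio. Segment eight is fine, because it gives much the same count whether or not the animal is opened. Segment one borders the flight muscles. Once dissection disrupts those fibres, they take in CM-DiI and drown out the haemocytes beside them. My numerator is therefore probably low, and I cannot assume that the shortfall is equal at every age. I need fresh counts from whole females.

I will inject each with roughly 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS, making a small puncture clear of both scoring areas. She will have 20 minutes alive at 27°C before I anaesthetise her with cold. Then I will restrain her on a slide, dorsal surface uppermost, with her wings drawn aside and nothing squeezing the thorax. I will count both segments promptly through the cuticle, using the same segment borders every time and verifying nuclei where they show.

Could I keep the old preparation and tidy it up? Pulling away muscle would only add damage, and I have no grounds to trust fixative or extra rinses. All cutting must wait until the counts are recorded.

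I do want to know how misleading the folder is. At each age I will dissect some of the females I have just scored, recount segment one and calculate intact minus dissected for each individual, noting any fibres that have lit up. With no standard correction available, those pairs are my only estimate of the loss.

One concern remains. Deep cells and cells under dark cuticle may escape me, and pigmentation or autofluorescence could change with age. I will check how clearly cells show in each age class, then fit the model using only the intact counts.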